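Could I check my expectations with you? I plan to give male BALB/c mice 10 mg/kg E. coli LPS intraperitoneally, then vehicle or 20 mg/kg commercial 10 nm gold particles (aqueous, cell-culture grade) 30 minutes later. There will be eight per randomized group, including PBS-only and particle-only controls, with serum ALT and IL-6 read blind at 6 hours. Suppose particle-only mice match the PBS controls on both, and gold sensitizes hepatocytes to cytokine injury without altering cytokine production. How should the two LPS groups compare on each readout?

Let's draw the chain: LPS activates macrophages, they release cytokines, and injured hepatocytes leak ALT. We've put gold's effect at the hepatocyte step, downstream of cytokine production.

Could endotoxin on the particles add inflammation that we'd blame on gold? We're already giving 10 mg/kg LPS. Even an implausible 1% contamination by mass would add only 0.2 mg/kg, or 2%. Far smaller amounts would raise IL-6 in the particle-only mice, and those match PBS, so we can dismiss this.

Could extra liver damage feed back on IL-6? Dying cells do release inflammatory signals, but these would have to rival the response to a very large LPS dose within six hours. A small secondary rise is possible, but a large one is unlikely. That dose alone usually causes only modest ALT release at this point, so we also have room to see sensitization.

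We should therefore expect higher ALT with LPS plus gold than with LPS plus vehicle, and similar, strongly elevated IL-6 in both groups. The normal ALT with gold alone fits, because sensitized hepatocytes still need a cytokine insult. We can't predict the size of the ALT gap from these assumptions.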